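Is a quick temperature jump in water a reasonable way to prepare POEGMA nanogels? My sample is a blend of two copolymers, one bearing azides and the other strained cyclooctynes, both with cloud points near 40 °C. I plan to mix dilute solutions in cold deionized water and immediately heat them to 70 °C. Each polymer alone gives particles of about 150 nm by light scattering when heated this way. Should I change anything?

Go ahead in water. Aqueous heating causes trouble when crosslinking needs a small dithiol and an amine, which probably stay outside the collapsing polymer. That situation calls for dripping all the components together from tetrahydrofuran into hot water. Your reactive groups, however, are both attached to chains and need no catalyst, so co-aggregation itself brings them together. Mix the cold solutions with the reactive groups in equal amounts, heat promptly and allow time for reaction. Then confirm as usual by light scattering that the particles swell and persist below the cloud point.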